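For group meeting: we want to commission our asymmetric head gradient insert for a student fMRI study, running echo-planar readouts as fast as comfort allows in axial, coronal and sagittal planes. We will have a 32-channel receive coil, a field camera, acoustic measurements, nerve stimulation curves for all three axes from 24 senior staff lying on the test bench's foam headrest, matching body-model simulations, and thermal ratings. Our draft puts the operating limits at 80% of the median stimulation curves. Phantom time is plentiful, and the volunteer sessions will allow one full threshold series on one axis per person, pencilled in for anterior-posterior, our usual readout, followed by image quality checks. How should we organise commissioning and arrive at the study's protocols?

Our stimulation curves describe senior staff on a foam headrest, whereas the study will scan students inside a 32-channel coil. With a whole-body gradient, moving someone a couple of centimetres would probably matter little. An asymmetric head insert has fields that change steeply around the face, neck and shoulders, so if the receive coil lifts the head or alters how far it enters, thresholds could shift, and differently on each axis. The matching simulations reassure us about the bench posture, but they don't establish that it carries over.

Age and build could shift thresholds too. We can't confidently predict the size or direction of the combined effect, and 80% of a median already leaves the more sensitive people liable to feel something. Heating, noise and ghosting worry us less, since the thermal ratings, acoustic measurements, field camera and phantom time let us settle those without volunteers.

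That makes spending every threshold series on anterior-posterior look unwise. We would know one axis well, yet a coronal readout must run left-right or head-foot, and a correction measured on one axis needn't apply to another. Do we need all three? Left-right can serve axial and coronal imaging, and anterior-posterior can serve axial and sagittal, so two cover every plane. Head-foot would then carry only blips, slice selection and spoilers, which we can keep conservative.

We will finish the phantom work first, then recruit student-age volunteers and test them in the receive coil with the study's padding and positioning. We will split them evenly between anterior-posterior and left-right, using the intended echo-planar waveform with its blips. Each plane's protocol will take its limit from the sensitive end of the new thresholds for its readout axis, with the scheduled image checks confirming comfort and quality at those settings.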